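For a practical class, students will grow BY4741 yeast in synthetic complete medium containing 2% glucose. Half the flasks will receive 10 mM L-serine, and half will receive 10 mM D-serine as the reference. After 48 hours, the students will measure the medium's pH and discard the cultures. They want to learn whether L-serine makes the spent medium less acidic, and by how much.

A 10 mM dose of D-serine does not change how far this strain acidifies this medium. The questions below build on that fact.

**Question 1. When would a D-serine reference give a misleading answer in such cultures?**

It would mislead if it were the only baseline for chronological lifespan at 10–30 mM. Across that range, D-serine helps the cells survive longer, although it does nothing for survival at 5 mM. Subtracting the lifespan of those cultures would remove part of the benefit being sought. A survival experiment therefore needs untreated flasks beside matched doses of both isomers, and should start at 5 mM to isolate an effect of the L form.

**Question 2. The class is using 10 mM. Does that difficulty affect its result?**

No. A control has to be inactive on the outcome being measured, and the students will record only pH before throwing the cultures away. Since D-serine at this concentration leaves pH unchanged, those flasks represent what unsupplemented ones would show. How long the cells might have lived never enters the calculation. Equally, the class's conclusion will concern acidity alone, because an unchanged pH does not show that survival is unchanged.

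**Question 3. How should the students obtain and interpret the number?**

They should divide one batch of medium among six flasks, add L-serine to three and D-serine to three at 10 mM, and confirm that the starting pH is the same. They then inoculate equally from one starter and incubate the flasks together. At 48 hours, they pellet the cells and read each supernatant with a calibrated meter.

The effect is the mean pH with L-serine minus the mean pH with D-serine, given with a confidence interval. They should expect a positive value, since L-serine partly prevents acidification. The practical should run as designed, with D-serine as its baseline.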